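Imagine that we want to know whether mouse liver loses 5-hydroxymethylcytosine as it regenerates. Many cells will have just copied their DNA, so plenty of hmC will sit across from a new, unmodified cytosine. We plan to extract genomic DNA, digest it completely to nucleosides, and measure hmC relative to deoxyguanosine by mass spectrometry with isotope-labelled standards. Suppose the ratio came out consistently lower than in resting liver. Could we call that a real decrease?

Yes, we could. You may remember that hmC opposite plain C can escape detection. That happens when an antibody has to recognise it in paired DNA, as with one polyclonal that barely binds short hmC/C duplexes despite binding hmC/mC and hmC/hmC. Now look at what enters our instrument. These are free nucleosides, with no opposite strand and no antibody involved, so every hmC counts equally whatever it once faced. We therefore compare the ratios in the usual way and conclude that regenerating liver has less hmC per unit of DNA.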